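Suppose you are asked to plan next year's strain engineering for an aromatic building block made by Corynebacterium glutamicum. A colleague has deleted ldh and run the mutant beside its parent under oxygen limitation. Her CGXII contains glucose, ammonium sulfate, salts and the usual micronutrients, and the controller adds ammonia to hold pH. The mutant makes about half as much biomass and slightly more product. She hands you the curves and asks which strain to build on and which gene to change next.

A quick answer would send her back to the parent, or off to engineer NAD+ regeneration, and either could waste the year. Look at her recipe. It has no urea, and supplying urea can bring a half-grown Δldh strain back to about parental growth.

Why might that be? A strain that makes less acid calls for less ammonia, so it receives less nitrogen. Urea also releases CO2, which could help regenerate NAD+ through succinate formation. Neither explanation is proven, but you can see why calculating that there is enough ammonium settles nothing.

First, divide titre by dry biomass at one common time. Her mutant scores more than double, with a good absolute titre, so it stays. Next, grow both strains with and without 5 g/L filter-sterilised urea, in replicate, matching stirring, airflow and volume. Keep acid ready for an early pH rise. She needs this test because the evidence covers just one product and background.

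If growth recovers, compare both strains in fed-batch with urea, expecting a narrower advantage. Build on whichever gives the better titre, yield and volumetric productivity.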